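A plant virologist seeing twinned geminivirus shells would assume that they had assembled properly. However, mutants unable to join their shells still produce pairs, probably tethered by DNA, so counting pairs makes a defective mutant look normal.

Likewise, a microbiologist may score every dark patch in a culture as biofilm. When viruses burst some of the cells, even bacteria that make no biofilm matrix form clumps, and their defect is hidden. In both cases, things lying together imitate a structure built as one.

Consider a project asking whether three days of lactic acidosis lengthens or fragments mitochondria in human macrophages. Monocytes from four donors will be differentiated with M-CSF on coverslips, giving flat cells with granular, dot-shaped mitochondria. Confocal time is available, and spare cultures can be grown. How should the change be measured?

An outline would be just as ambiguous here. Touching fragments correspond to the paired shells, and clusters to the bacterial clumps, since confocal imaging blurs gaps below roughly 200–250 nm. One dot has a form factor near 1, whereas two equal dots in contact score 2. The customary reading would call this fusion.

When mitochondria begin as dots, a higher score can accompany fragmentation, probably because they bud as they divide. Establish the direction from size first. On day three, fix spare cultures for transmission electron microscopy and record maximum Feret diameter, the greatest edge-to-edge distance, for 100–150 profiles per condition. Compare distributions and donor means. A shift downwards supports fragmentation, and a shift upwards with continuous tubules supports elongation. Only then interpret form factor.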